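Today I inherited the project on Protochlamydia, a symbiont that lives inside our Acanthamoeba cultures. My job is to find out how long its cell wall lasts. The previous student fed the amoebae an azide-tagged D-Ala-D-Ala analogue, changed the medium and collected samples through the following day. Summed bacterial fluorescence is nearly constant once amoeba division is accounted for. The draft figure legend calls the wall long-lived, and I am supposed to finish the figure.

Wall fluorescence records the balance between label entering and label leaving. Probe held inside the amoebae or their symbionts could keep entering after a medium change, even against excess unlabeled dipeptide, so constant brightness does not establish a durable wall.

My first task is to find a fast, reversible blocker that prevents labeling when given with the probe. I can try MP265, but I must verify it in this organism. Penicillin permits incorporation and D-cycloserine encourages it, so neither will serve.

Then I will compare blocked, vehicle and dipeptide-competition chases, sampling closely for an hour and hourly afterward. I will also release some cultures from the block at one hour and look 30 and 60 minutes later. If they fade and then brighten in probe-free medium, they have an internal supply.

Fitting blocked totals per amoeba to A·exp(−kt) + C gives a half-life under arrest of ln(2)/k, provided counterstaining, viability and a second blocker support it.

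I should not borrow the fast rate of Chlamydia's narrow ring. A full sacculus may really be stable, and if label survives a verified block, the legend stays.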